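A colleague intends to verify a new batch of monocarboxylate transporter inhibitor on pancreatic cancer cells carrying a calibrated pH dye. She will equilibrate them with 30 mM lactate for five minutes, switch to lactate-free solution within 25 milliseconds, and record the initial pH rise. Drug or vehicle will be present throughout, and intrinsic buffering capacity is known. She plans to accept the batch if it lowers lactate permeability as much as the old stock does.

Go ahead with the plan as written. For each condition, multiply the initial rate of pH rise by intrinsic buffering capacity, then divide by the product of intracellular proton and lactate concentrations. Take internal lactate as 30 mM × 10^(intracellular pH − loading pH).

There would be a concern if she were judging the batch by overnight lactate release. Glycolytic pancreatic cultures keep that almost unchanged under partial inhibition, perhaps because lactate collects inside and strengthens its own outward gradient. Here she imposes the gradient herself and divides by the driving force, so a lower value does mean lower permeability.

A later claim about glycolysis would need more, because laboratories get different results, including lasting falls in output in breast cancer and osteosarcoma lines. She would then have to check sustained output, intracellular pH and lactate tolerance in her own cells, and repeat the washout after prolonged exposure.

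A batch check needs none of those additions. If the new stock matches the old, she should accept it.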